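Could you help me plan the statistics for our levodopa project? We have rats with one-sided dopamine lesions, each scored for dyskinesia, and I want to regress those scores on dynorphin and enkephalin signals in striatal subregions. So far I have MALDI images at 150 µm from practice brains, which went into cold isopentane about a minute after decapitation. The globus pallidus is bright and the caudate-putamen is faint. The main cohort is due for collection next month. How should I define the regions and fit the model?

Change the collection first, because that faint caudate-putamen may reflect degradation. Peptidases work until the tissue freezes and probably restart during thaw-mounting. Losses differ by region, so your regression could end up describing postmortem breakdown.

Have a conductive heat stabilizer waiting at 95 °C. Put each whole, unfrozen brain in the holder, evacuate it, and start the structure-preserving program for fresh tissue within one minute of decapitation, using the same delay for every rat. Finish the cycle so that the core is heated, then freeze and store at −80 °C. Expect severalfold more signal for many intact peptides, with slight flattening and small voids that are tolerable at 150 µm.

The gain varies by peptide and region, so pilot this against snap-frozen brains. In each region, divide dynorphin A(2–8) intensity by dynorphin A(1–8) intensity. Heating should raise the parent and lower the fragment.

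Then draw regions from an atlas while blind to the scores, apply root-mean-square normalization, and regress dyskinesia on each region's lesioned-to-intact ratio, with one value per rat.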